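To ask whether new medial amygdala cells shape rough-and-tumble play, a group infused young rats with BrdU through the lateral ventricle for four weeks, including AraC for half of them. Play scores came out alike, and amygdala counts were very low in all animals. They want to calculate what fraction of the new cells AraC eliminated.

Both drugs entered the ventricle, yet the target lies laterally, where qualitative evidence suggests neither acts. A count equals new cells multiplied by the fraction labeled. When that fraction approaches zero, comparing groups mostly compares noise. Systemic BrdU in a fresh cohort supplies a usable fraction that cancels between groups, giving knockdown = 1 − (mean AraC count ÷ mean vehicle count). AraC's reach remains unchanged, so calculate this for both the amygdala and a periventricular control. Without amygdala knockdown, similar play says nothing about those cells.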